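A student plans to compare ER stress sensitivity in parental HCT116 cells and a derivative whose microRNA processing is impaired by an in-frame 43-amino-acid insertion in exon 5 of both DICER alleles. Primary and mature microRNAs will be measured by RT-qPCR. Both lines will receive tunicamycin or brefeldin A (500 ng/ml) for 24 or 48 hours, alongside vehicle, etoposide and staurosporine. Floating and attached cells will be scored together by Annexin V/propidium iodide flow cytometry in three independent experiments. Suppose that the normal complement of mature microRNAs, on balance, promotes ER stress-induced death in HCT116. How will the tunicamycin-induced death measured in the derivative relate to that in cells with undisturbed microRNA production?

The comparison relies first on the derivative actually lacking a substantial share of its mature microRNAs. The exon 5 insertion disrupts the helicase region of DICER and leaves a partly active enzyme, so many microRNAs fall while some persist. Residual processing could soften the phenotype, but would erase it only if the relevant microRNAs were largely spared. Reduced mature species with maintained or increased primary transcripts would confirm the processing defect.

A second possibility is that the insertion, or the history of the clone, alters death independently of microRNAs. Such an effect would have to oppose and match the loss of the death-promoting microRNAs to change the predicted direction. Nothing here suggests that, and impaired processing is the insertion's most direct consequence. Etoposide and staurosporine will reveal any general change in apoptotic competence, while rescue with wild-type DICER would secure the attribution.

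Finally, Annexin V staining is most straightforward in suspension cells, where nothing is lost through detachment or damaged by harvesting. HCT116 cells are adherent, but pooling floating and attached cells retains the dying population, and vehicle samples reveal harvesting damage. Tunicamycin blocks N-glycosylation, whereas Annexin V binds a lipid, so the readout remains valid.

The derivative should therefore show less tunicamycin-induced death than parental cells, measured as a smaller rise in Annexin V-positive cells over its own vehicle baseline. Protection should be partial and will probably be clearer at 48 hours. Similar protection against brefeldin A, with little against etoposide or staurosporine, would support an effect specific to ER stress.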